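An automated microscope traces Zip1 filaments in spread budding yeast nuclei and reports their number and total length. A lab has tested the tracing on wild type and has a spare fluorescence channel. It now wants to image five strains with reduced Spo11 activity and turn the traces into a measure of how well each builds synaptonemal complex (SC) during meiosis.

Start with where a filament comes from. Synapsis depends on breaks, and in a simple model a nucleus accumulates B = r × t breaks, where r is its allele's average rate and t is time in prophase. We want SC at the natural t.

Deleting NDT80 to fill the imaging fields adds a term, giving B = r × t + a × T, where T is time arrested and a is the rate during arrest. Continued breakage is inferred, but the response clearly varies by allele. Long, cold arrest brings some severe mutants to SC in most nuclei and leaves others nearly bare. Equal T therefore cannot cancel the term or preserve the ranking, and precise tracing cannot remove it.

It follows that T should be zero. Sporulate isogenic NDT80 strains at one temperature, and harvest each at the prophase peak found in a pilot. Put Red1 in the spare channel to select at least 100 prophase nuclei. Report the fraction with two or more Zip1 filaments, since one may be a polycomplex, and confirm the order at neighboring times.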